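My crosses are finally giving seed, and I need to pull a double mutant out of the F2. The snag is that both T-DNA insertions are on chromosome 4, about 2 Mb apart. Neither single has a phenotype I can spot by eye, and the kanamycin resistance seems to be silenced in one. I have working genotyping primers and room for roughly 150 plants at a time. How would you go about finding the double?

Do it over two generations: find an F2 plant homozygous for one insertion and heterozygous for the other, then self it. At a typical Arabidopsis rate, 2 Mb is about 8 cM, so only around 1 in 600 F2s will be double homozygous, but about 1 in 14 will be this useful intermediate.

1. Sow 150 F2s without kanamycin and make quick leaf DNA preps at two weeks.
2. Genotype all of them at the easier locus, with both parents, wild type and water as controls. Expect about 37 homozygotes.
3. Test those for the second insertion. Five or six should carry it.
4. Confirm both loci on fresh tissue, let those plants self, and harvest each separately.
5. Genotype about 24 F3s from each of two families. A quarter should be doubles.

If no recombinants appear, test the first locus's heterozygotes for homozygosity at the second before sowing more. Recombination can be much lower near the centromere or around a T-DNA rearrangement, so you may need another batch or two.

If the F3 gives no doubles, open the parent's siliques, or those of F3s with the same genotype. About a quarter aborted seeds suggests embryo lethality, while reciprocal crosses to wild type will reveal poor gamete transmission. In either case, maintain the line with one insertion heterozygous.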